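Seeing a glowing negative control, one might conclude that a reporter's destruction tag is broken. Some fluorescent reporters are built to be degraded unless a partner RNA protects them, but even a moderate promoter can leave them bright without it, probably because synthesis outruns removal. Cells with and without the RNA then look similar.

The general warning is that a difference visible at modest abundance may vanish when a protein is plentiful.

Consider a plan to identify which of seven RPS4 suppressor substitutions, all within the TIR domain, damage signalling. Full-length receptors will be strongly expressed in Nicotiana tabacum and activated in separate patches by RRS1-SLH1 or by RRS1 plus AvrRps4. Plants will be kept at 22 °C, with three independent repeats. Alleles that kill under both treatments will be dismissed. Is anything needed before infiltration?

Both treatments rely on plentiful receptor, so their agreement offers little protection. As brightness can persist without the protective RNA, death can persist without a fully working TIR domain, and a damaging allele would be dismissed. Additional triggers do not solve this. Overexpression may compensate for the defect, or the assembled receptor may signal differently from its isolated domain.

Whereas the reporter calls for a weaker promoter, the demonstrated remedy here is a different construct. Make each substitution in the autoactive fragment too, using residues 1–250 with C-terminal GFP. Infiltrate it alone, include wild-type fragment and GFP on that leaf, and score after about three days. Check both formats by immunoblot before collapse. Call an allele impaired if it accumulates normally but reproducibly gives less death in either. Only alleles active in both remain candidate passengers.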